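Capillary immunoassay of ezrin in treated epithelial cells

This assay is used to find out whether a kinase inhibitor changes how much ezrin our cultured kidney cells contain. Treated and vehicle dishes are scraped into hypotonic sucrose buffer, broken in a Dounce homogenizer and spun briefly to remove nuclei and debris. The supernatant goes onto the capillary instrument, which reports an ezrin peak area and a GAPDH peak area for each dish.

Without detergent, even a gentle spin removes membranes and cytoskeleton. If the inhibitor changes how much ezrin goes with them, constant ezrin can read as a twofold change, which GAPDH cannot correct.

1. Lyse matched dishes in hot SDS buffer and assay them uncleared, at a dilution the instrument accepts. This measures abundance.
2. Homogenize the other dishes identically, because unbroken cells also sediment. Save some input, spin the rest and record the g-force.
3. Resuspend each pellet to its supernatant's volume. Denature both and assay equal volumes, since equalizing protein would distort their proportions.
4. Calculate p = P/(P + S) from the pellet and supernatant peak areas. Confirm that P + S approximates the equivalent input, to detect handling losses.
5. Compare treatments across independent preparations. A higher p with an undiminished total means redistribution, while a lower total with the same p means less ezrin. Both can happen together.

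Use supernatants alone only after showing that p is negligible or the same in both treatments.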